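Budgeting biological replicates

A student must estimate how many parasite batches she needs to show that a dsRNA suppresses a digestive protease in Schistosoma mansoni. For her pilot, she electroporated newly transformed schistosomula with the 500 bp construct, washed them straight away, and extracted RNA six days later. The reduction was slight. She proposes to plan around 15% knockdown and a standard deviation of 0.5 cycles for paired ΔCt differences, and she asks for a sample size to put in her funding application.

The effect size should be corrected before anything is costed. Gut knockdown of 0–15% is what a pulse and an immediate wash can be expected to give, and even tegument transcripts only halve. Continuous exposure without any pulse typically removes over 75% of either kind, probably because the larvae ingest dsRNA from shortly after transformation.

She should repeat the pilot by holding roughly 400 larvae for six days in 1 ml of Basch Medium 169 with 5% serum and dsRNA at 30 µg/ml. Because laboratories disagree about delivery, she should retain a pulsed and washed group as a check, pairing each treatment with irrelevant dsRNA.

She can then convert the fractional knockdown k into cycles with d = −log2(1 − k). For 80% power at two-sided 5% significance, she needs about 8(s/d)² + 2 independent batches, where s is the standard deviation of paired ΔCt differences.

With s at 0.5, her proposed 15% gives a d near 0.23 and demands nearly forty batches. At 75%, d is 2, and three or four suffice. The application should use k and s from the new pilot.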